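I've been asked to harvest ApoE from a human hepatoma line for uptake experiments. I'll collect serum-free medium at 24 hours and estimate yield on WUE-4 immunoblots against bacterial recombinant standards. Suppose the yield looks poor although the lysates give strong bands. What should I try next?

My estimate assumes that one antibody sees exported protein as well as it sees the standard. Anything that obstructs a binding site makes plentiful material look scarce. In fixed brain, astrocytes expressing a fluorescent reporter can stain weakly until the sections are heated, probably because fixation conceals the antibody's target.

Here the possible obstruction is sugar added on the way out of the cell, and I might discard a productive line.

WUE-4 gives less signal from sialylated ApoE, even after SDS-PAGE, and secreted ApoE can be far more sialylated than cellular ApoE. Before scaling up, I'll give equal aliquots of medium and lysate either broad-specificity neuraminidase or buffer for an hour at 37°C, then add sample buffer and blot them together. Once extra enzyme adds nothing, I'll read yield from the digested lanes, within the linear range.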